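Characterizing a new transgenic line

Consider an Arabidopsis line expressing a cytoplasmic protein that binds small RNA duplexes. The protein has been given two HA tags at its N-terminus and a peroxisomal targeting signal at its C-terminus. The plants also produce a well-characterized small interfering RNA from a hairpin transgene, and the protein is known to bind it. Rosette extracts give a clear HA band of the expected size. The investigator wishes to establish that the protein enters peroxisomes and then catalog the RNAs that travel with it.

The most reliable evidence of entry here is the arrival of the hairpin-derived RNA. One might expect the fusion to concentrate in peroxisomes like a resident enzyme, but its level there also depends on survival and retention. An HA-tagged protein can deliver cargo efficiently and be plentiful in total extract while giving almost no peroxisomal band. Antibodies against the protein itself can also give weak signals, which argues against mere clipping of the tag. Degradation and export are possible but unproven explanations. Few proteins have been examined, so each fusion needs its own test.

1. Prepare a matched line without the signal, and ensure that the targeted version has its signal exposed at the extreme C-terminus. Include an untagged version if a suitable antibody exists. Otherwise, a minimal tag is a sensible precaution.
2. Purify peroxisomes from the lines in parallel, taking about 20 grams of fresh, never frozen, leaves per sample. Collect both RNA and protein.
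3. Blot the fusion separately from a marker such as hydroxypyruvate reductase. The fusion needs more peroxisomal protein per lane. Establish how much with a loading series, and report both loads.
4. Probe for the hairpin-derived RNA across biological replicates. Import is supported when it occurs in both total extracts but only in the targeted line's peroxisomes, with comparable marker recovery.
5. Retain a line that delivers RNA, even if its protein band is weak. When both are undetectable, import is unproven, and the C-terminus may be buried.
6. Compare the peroxisomal RNAs with an immunoprecipitate of the identically tagged, untargeted protein. The organelles may hold additional species, probably because cargo accumulates and remains enclosed after dissociation. Check for other RNA-binding carriers by immunoblotting or mass spectrometry.

Cargo levels reveal neither affinity nor the proportion of fusion imported. The approach is established only for small RNAs that survive in peroxisomes, and it is less suitable for proteins acting outside the cytoplasm.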